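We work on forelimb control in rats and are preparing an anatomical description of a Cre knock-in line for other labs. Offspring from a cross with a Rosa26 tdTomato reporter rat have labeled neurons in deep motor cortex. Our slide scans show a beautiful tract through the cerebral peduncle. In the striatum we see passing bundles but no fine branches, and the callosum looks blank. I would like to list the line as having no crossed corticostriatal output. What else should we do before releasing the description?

Hold that entry until you have traced from one hemisphere with a stronger label. The peduncle packs many axons together, so even weak fluorescence shows it well. Crossed corticostriatal axons can be thin and dispersed, and the reporter could miss them completely. Your cross also labels both cortices, so any striatal branch you did find would have no identifiable side of origin. Scanning more rats would solve neither problem.

First, inject a strongly expressing, Cre-dependent green AAV into one motor cortex. A mouse starting recipe is 200 nL of AAV2-CAG-Flex-ArchT-GFP, which labels membranes, with three to four weeks for expression. Pilot the spread and axon filling, since rats may need adjustments.

Second, include injections that cover much of the forelimb area. Measure the labeled territory in every rat, and give little weight to negatives from small deposits.

Third, sample the rostral and caudal forelimb areas and neighboring sensory cortex in separate animals, because results can depend on the source.

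Fourth, check that green cell bodies are also red, occupy the expected layer and stay on the injected side. Exclude brains with infected striatal cells.

Fifth, image serial sections through the callosum, the mirror-image cortex and the opposite dorsolateral striatum at a magnification that resolves single fibers. Do this even if the midline is blank, since you may find an arbor without catching its parent axon.

If green branches appear there, list the projection without inferring what fraction of neurons supply it. If none appear, write "not detected," give the sites and injection sizes, and consider reconstructing axons labeled with biotinylated dextran amine. Any earlier release should say that the reporter data do not exclude crossed output.

The evidence behind this caution comes from a single mouse line, so I cannot predict your outcome. Comparing red and green in the same callosal sections will show whether your reporter misses fibers that the virus reveals.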